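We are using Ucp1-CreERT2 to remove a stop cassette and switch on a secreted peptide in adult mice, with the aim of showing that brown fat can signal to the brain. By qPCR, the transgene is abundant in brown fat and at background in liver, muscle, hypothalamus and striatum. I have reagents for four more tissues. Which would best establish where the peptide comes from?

Save the reagents until you have crossed this driver to Rosa26-tdTomato and induced it on your schedule. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells, which could release your peptide into cerebrospinal fluid. Four more plausible organs would probably miss that source. Survey fluorescence throughout the body, section the ventricles with the plexus intact, and then assay your transgene in each labeled site, dissected separately from your experimental mice. The evidence for plexus labeling is limited, and your cassette may behave differently, so name the site and say whether you tested it.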